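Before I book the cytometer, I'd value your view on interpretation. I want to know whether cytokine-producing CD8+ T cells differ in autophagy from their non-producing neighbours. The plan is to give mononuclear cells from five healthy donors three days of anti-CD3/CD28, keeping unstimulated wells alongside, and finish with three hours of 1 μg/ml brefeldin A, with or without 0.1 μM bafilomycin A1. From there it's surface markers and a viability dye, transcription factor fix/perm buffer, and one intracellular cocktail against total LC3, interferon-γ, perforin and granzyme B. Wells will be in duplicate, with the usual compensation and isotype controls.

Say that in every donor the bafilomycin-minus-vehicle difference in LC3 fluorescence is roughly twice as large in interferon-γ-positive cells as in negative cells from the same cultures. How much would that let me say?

My first reading would be that the interferon-γ-positive cells are sending more LC3 to lysosomes. Bafilomycin stops that LC3 being destroyed, so the gain over vehicle estimates how much would have been turned over in those three hours.

What gives me pause is that your antibody sees cytosolic LC3-I as well as membrane-bound LC3-II, and fixation may retain a good deal of it. Producers could well contain more LC3-I, so I wouldn't treat their raw brightness as a count of autophagosomes. But could that create your result? You're subtracting vehicle from bafilomycin within each subset, so a higher resting background drops out. The two subsets also share a tube, which gives them the same fixation, antibody and brefeldin exposure. To fake the difference, bafilomycin would have to raise LC3-I selectively in producers within three hours, independently of blocked degradation, by about as much as the entire increment in non-producers. That seems unlikely over such a short treatment, and random staining differences between wells wouldn't favour the same subset in all five donors.

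Retained LC3-I could still make the increment look small against the baseline, which costs sensitivity, but in your scenario you've already resolved it. It would also distort a bafilomycin-to-vehicle ratio, so keep the subtraction, using linear fluorescence values, and show the paired results for each donor after averaging duplicates.

So I think the straightforward reading holds. You could say that, after three days of stimulation and under these assay conditions, interferon-γ-producing CD8+ T cells show roughly twice the bafilomycin-sensitive LC3 accumulation per cell, supporting higher autophagic flux than in their non-producing neighbours. That is an association with cytokine production, and it leaves open whether either drives the other. I'd go ahead and book the cytometer.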